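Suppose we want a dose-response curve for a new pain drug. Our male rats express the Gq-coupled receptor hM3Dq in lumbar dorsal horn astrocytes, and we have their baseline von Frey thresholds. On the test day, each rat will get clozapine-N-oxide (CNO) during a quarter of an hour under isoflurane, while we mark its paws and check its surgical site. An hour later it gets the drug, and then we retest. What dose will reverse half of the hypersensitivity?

First, give the CNO awake, and let each rat move freely for at least 15 minutes. Touch and movement during early astrocyte activation appear to set the direction: nociceptive synapses strengthen with that input and weaken without it. Under our original schedule, expect thresholds near baseline, even in rats fully awake at testing. Your drug would have nothing to reverse. So mark the paws another day. Direct behavioral evidence for this explanation is thin, so confirm that awake dosing lowers thresholds relative to CNO-treated control-vector rats before you fit any curve.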